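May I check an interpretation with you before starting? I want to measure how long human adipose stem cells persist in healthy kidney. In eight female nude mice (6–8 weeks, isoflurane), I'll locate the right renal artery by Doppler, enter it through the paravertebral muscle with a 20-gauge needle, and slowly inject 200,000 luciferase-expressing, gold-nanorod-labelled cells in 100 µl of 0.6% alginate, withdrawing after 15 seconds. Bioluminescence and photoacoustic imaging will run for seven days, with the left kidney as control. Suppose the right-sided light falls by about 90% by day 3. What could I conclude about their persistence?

Reading the decline as persistence in healthy kidney requires that the cells reach the organ and leave it undamaged. A 20-gauge needle is about 0.9 mm across, whereas a mouse renal artery is roughly 0.3 to 0.5 mm. The needle cannot sit inside that lumen, even with Doppler guidance. It would probably tear or miss the vessel, and a 15-second pause would not seal a tear. Bleeding, thrombosis, ischaemia and deposition of cells around the kidney are therefore likely outcomes.

Any material entering the artery adds a second risk. The 100 µl dose exceeds the kidney's blood volume, roughly a few tens of microlitres, and viscous alginate carrying large cells could obstruct glomerular vessels. Its contribution is less certain, but the needle alone undermines the interpretation.

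Falling light could then reflect ischaemic cell death, poor luciferin and oxygen delivery, absorption by a haematoma, or loss from a deposit outside the kidney. The unpunctured left kidney controls for none of these. Photoacoustic imaging could help locate the gold, but gold remains after cells die.

A 90% fall would thus show only that detectable luciferase activity on the right declined after a probably injurious injection. It would not establish persistence in healthy kidney. Delivery should be changed first, for example to a fine catheter advanced through the aorta to the renal artery origin, using a smaller volume without alginate. A pilot with vehicle-injected animals should confirm preserved Doppler perfusion, normal histology and cells within the kidney before the seven-day study.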